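Compare something only with its absence, and it gets credit for whatever similar material would do. In yeast with disturbed lipid synthesis, the membrane-binding protein α-synuclein gathers in spots while soluble controls stay diffuse. That looks specific, until an ordinary fluorescent protein is anchored to the membrane and forms spots too. Simply being there is enough.

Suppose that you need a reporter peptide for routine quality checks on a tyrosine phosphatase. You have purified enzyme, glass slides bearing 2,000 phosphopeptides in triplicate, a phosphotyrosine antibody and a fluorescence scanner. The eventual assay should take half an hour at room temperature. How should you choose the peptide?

Picking the spot that fades most against buffer would repeat the yeast mistake, since only one condition puts protein at the site. Anything sitting there can affect the readout. Here the spot replaces the membrane, and enzyme clinging to it could block the antibody, handing you a reporter that never loses its phosphate.

Fading alone does not establish dephosphorylation. Limited evidence shows that an inactive mutant can even give more hits than working enzyme, for unknown reasons. Run such a mutant at equal concentration, and investigate shared hits, since it may trap real substrates. Look for retained protein with an antibody against the enzyme. Then incubate soluble candidates with the phosphatase, separate the two peptide forms by chromatography, and choose one whose product accumulates within your half hour.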